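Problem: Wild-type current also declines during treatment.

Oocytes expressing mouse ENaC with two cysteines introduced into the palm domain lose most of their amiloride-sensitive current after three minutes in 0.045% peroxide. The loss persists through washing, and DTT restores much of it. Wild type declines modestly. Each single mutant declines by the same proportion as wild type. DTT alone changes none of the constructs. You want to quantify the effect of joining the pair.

Normalize to wild type in the ordinary way. That comparison becomes misleading when peroxide inhibits through an unpaired engineered cysteine, which shows up as a single mutant losing more current than wild type and failing to regain it in DTT. Here both single mutants match wild type, so wild type represents the background decline adequately.

For each oocyte, divide the amiloride-sensitive current after peroxide by its starting value to obtain R, and average within each construct. Then calculate:

Inhibition from linking = 1 − R_double / R_wildtype

The fuller baseline, R_single1 × R_single2 / R_wildtype, simplifies to R_wildtype with your controls and gives the same answer. There is no need to change reagents or repeat the series.

An extra loss that requires both cysteines, remains after washout and responds to DTT supports a link. The lack of response to DTT alone gives no sign of earlier bonding. Show the single mutants alongside the result, and describe it as a decrease in whole-cell current, because the proportion of channels linked has not been measured.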